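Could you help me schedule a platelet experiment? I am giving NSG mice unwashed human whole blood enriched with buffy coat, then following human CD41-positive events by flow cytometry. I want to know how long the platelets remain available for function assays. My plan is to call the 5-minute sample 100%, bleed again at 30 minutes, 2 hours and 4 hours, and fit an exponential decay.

Plan for your normalized counts to rise above 100%. Human platelets, like red cells, are partly sequestered within minutes, and with this preparation they apparently return afterward. Your reference therefore catches a low point, and a decay fit would mislead you.

First run a pilot, sampling closely from 1 minute to find the trough and continuing through the rebound, whose height is unpredictable. Include about 20 µl of washed fluorescent mouse red cells. Divide each sample's human-platelet-to-tracer ratio by the injected ratio, and schedule your assays where that recovery is adequate.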